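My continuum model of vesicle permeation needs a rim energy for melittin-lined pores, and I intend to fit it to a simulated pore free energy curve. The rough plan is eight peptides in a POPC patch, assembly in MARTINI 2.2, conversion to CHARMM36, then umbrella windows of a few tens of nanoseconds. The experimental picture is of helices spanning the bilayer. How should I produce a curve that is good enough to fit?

The fit will inherit whatever my preparation leaves in the curve. My secondary structure assignment sets the starting structures, and windows this short won't erase them. In POPC without cholesterol, the crystal's kinked assignment raises the nucleation free energy by around 25 kJ/mol relative to a continuous helix, and it gives no metastable pore. A convergence test would pass either curve. Labs get different results on this, so I need to check my own patch.

Spanning helices make the continuous helix my working choice: proper dihedrals of 60° at 400 kJ/mol, right through to both ends. That doesn't establish that its lower energy is true. I'll build the kinked version by an otherwise identical route and run three independent replicas of each. Once they are backmapped and have had 50 ns, I'll count the lining peptides and note their shapes. I need both full profiles regardless, because the windows before opening contribute too.

If the curves match within replica error, I'll fit the helical one. If not, I'll fit each and report two preparation-dependent rim energies.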